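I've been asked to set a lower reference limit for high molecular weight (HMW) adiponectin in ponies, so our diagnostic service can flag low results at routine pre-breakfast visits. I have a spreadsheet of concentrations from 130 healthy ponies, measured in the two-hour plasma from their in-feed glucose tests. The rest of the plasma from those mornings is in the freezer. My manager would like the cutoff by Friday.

My limit will be applied to resting ponies, but these values follow a glucose meal. That can raise HMW adiponectin by up to roughly half on average, however stable total adiponectin looks. I could set the cutoff too high and flag healthy animals.

Could I just scale it down? No, because some ponies don't rise, so the lower tail may shift differently from the middle.

I'll retrieve the pre-meal plasma, confirm at least three hours without feed, assay it and take the 2.5th percentile of those results. Friday may have to slip.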